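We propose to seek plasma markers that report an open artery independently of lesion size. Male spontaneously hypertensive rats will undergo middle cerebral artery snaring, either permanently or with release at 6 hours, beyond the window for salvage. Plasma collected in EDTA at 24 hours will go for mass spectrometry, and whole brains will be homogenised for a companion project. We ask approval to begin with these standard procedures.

The design treats two injuries as equal because one is relieved too late to save anything. But the end of benefit doesn't exclude the start of harm, and relief can add damage of its own. Your reopened rats may have larger infarcts, so a protein that simply leaks from dying tissue could be announced as a marker of reflow. Homogenising the brains would destroy the evidence.

Permanent occlusion sets no upper bound here. Release at 6 hours can yield about 1.5 times its volume, although release at 2 to 4 hours gives much the same volume as no release. Why is uncertain, and the finding isn't consistent across laboratories, so please verify it in a pilot.

I recommend adding a 4-hour release arm, which is more likely to match the permanent lesions, with anesthesia matched and reflow seen directly. Slice every brain before giving up any tissue, measure infarct volume indirectly, and record swelling separately. Accept a marker only if it distinguishes open from closed arteries at comparable measured volumes.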